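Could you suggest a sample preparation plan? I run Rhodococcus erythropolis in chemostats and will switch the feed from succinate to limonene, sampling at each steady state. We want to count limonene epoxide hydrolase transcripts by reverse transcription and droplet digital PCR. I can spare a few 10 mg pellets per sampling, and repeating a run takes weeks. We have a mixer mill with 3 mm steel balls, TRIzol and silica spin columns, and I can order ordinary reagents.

Most people would reach for the mill, since a waxy cell seems to call for force. With Rhodococcus, steel balls usually give either no RNA or damaged RNA, probably through shearing. Droplet counting cannot restore templates lost or broken during extraction.

Order lysozyme and use it far above the customary strength. Remove all liquid from each pellet, resuspend in 100 µL at 40 mg/mL, and leave for a full hour at 37 °C with no detergent. Then add your column kit's lysis buffer and complete its protocol. Expect intact RNA from almost every pellet. Leave the TRIzol in the cupboard, because it tends to fail even after this digestion.

Use DNase, run wells without reverse transcriptase, and confirm distinct 23S and 16S bands on a gel. Rehearse on flask cultures with both feeds before committing a reactor, since the method has little independent validation.

Cells might also alter their transcripts during the warm hour. Before trusting a modest difference between steady states, check it in portions stabilized as they leave the vessel.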